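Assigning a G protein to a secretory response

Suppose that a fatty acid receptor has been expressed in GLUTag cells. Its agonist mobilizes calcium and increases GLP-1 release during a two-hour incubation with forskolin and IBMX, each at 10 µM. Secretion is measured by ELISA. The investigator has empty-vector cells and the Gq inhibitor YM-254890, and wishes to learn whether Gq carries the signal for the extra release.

Begin by replacing forskolin/IBMX with 300 nM phorbol 12-myristate 13-acetate (PMA). In GLUTag cells, YM-254890 suppresses forskolin/IBMX-evoked secretion even at 100 nM and without the added receptor, so reduced release can falsely suggest Gq dependence. PMA activates protein kinase C downstream of Gq, and its response is not detectably reduced.

Measure basal, PMA-only and PMA-plus-agonist secretion, with and without inhibitor, in both cell populations. Confirm that the PMA-only response is spared and the agonist still acts. Then compare the agonist's percentage boost within each treatment. A smaller boost under inhibitor supports Gq involvement.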